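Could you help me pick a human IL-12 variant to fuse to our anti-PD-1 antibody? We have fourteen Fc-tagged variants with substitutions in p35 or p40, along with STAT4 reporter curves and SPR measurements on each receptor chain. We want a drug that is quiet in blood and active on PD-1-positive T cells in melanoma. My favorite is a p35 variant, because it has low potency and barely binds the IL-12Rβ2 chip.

First check whether your favorite still binds cells. Its intact p40 may hold it there through IL-12Rβ1, in which case a PD-1 anchor will add almost nothing.

Titrate the Fc-tagged variants and wild type, without anti-PD-1, on cells carrying both receptor chains. Detect Fc by flow cytometry and subtract receptor-negative background. Advance variants that have largely lost cell binding yet signal at high doses, looking first among the p40 substitutions. This rule rests on few designs, so verify rescue on PD-1-positive reporters as EC50(irrelevant-antibody fusion) / EC50(anti-PD-1 fusion).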